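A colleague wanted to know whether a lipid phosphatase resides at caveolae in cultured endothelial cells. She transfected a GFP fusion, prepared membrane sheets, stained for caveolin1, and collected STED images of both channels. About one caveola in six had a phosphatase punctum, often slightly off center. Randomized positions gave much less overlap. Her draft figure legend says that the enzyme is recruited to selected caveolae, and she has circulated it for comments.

Most people would begin as she did, by testing overlap against randomized positions. That shows only that the arrangement is not random. Caveolae frequently border clathrin coats, and at 40–60 nm resolution an enzyme on a coat's rim can appear to touch the caveola next door. Randomization erases that relationship, and a uniform membrane control would miss it too. Her percentage fits either location.

The essential revision is to see clathrin on the same sheets and judge each caveola by its surroundings.

She should unroof fresh cells with 2% paraformaldehyde squirted through a 19-gauge needle, in 70 mM KCl, 30 mM HEPES (pH 7.4), 5 mM MgCl2, and 3 mM EGTA, then postfix in 4% paraformaldehyde. The fusion gets an Atto647N anti-GFP nanobody and caveolin1 a rabbit antibody with Alexa594, both depleted at 775 nm. Clathrin heavy chain gets a mouse antibody with Alexa488, depleted at 592 nm. Parallel cavin1 and dynamin2 samples will show how caveolar and clathrin-associated proteins, respectively, score on her microscope.

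A caveola counts as occupied when above-background phosphatase signal lies within about 75 nm of its center. She should score clathrin coats and rims as well, then report the occupied fraction separately for caveolae inside and outside a zone extending 100–150 nm from clathrin edges. That boundary has not been validated, so she should try several. Radial profiles from about 100 aligned caveolae should be compared with caveolin1, alongside individual spots that the average could obscure.

The legend stands if the signal tracks caveolae, survives far from clathrin, and beats both chance and dynamin2. Otherwise, recruitment is unproven, although fixed bottom membranes cannot exclude fleeting, sparse, or loose binding. Endogenous staining should confirm the result, with correlative platinum replica electron microscopy if doubt remains.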